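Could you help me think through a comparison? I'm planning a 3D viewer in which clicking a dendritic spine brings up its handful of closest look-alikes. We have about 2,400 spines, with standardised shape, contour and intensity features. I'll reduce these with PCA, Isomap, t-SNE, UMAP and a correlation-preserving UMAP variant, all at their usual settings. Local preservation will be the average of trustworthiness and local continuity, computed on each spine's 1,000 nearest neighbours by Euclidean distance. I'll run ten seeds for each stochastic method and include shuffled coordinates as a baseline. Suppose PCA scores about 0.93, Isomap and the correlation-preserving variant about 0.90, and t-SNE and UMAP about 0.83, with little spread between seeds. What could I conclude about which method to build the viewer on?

Let us put two numbers side by side. The viewer needs perhaps five look-alikes per spine, while the score uses 1,000 neighbours out of 2,400, about 42% of the collection. Trustworthiness penalises points that intrude into that set, and continuity penalises points that leave it. Neither cares about order within it. We could swap a spine's closest match with its 900th closest and pay nothing, although that would ruin the viewer.

So at this size we are mostly measuring broad layout. That suits PCA, which keeps the directions of greatest variance but can place quite different spines together when it discards the rest. At their usual settings, t-SNE and UMAP concentrate on neighbourhoods of roughly tens of points and freely distort larger distances. The ranking we are supposing is just what those differences would produce, even if t-SNE and UMAP were much better at finding close matches.

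Could the neighbourhood size really overturn a gap of 0.10? Moving from 10 neighbours to 15 would probably change little, but here we are about a hundredfold away from the scale of interest, so reversal is quite plausible. The small spread between seeds only shows that the score is repeatable, and beating shuffled coordinates only shows that some structure survives.

We can conclude that PCA best preserves coarse arrangement, but these scores give us no reason to choose it for look-alikes. We should rescore at about 5 to 15 neighbours and also count how many of each spine's true five nearest remain among its five nearest in 3D. I would expect t-SNE or UMAP to lead, unless three principal components already capture nearly all the variance. Better still, with only 2,400 spines we can precompute exact neighbours in the full standardised feature space, return those on each click, and use the embedding only for display.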